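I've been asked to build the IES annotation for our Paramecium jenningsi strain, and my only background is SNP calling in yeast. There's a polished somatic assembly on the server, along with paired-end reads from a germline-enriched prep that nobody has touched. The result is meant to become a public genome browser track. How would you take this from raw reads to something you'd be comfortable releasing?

I'd use ParTIES, which was built for Paramecium. Think of IESs as insertions bounded by TAs, one of which stays in the somatic genome.

Trim with fastp, map with Bowtie2 in local mode and inspect clipped reads first. Enriched preps still contain somatic DNA, and you want roughly 20x germline coverage. Well below that, sequence more or label the track partial.

Run MIRAA for breakpoints, assemble, then run MICA for insertions and MIRET for support. Keep uniquely placed calls with several reads at each boundary whose removal exactly restores the somatic sequence. Expect a size peak near 26 to 28 bp. Two IESs a few bases apart can align as one and fail, so retest rejects and MIRAA-only sites as two TA-bounded deletions, each about 26 bp or longer.

Inspect fifty calls in IGV and check twenty by PCR, including some pairs. Release GFF3 with insert sequences, support, methods and assembly version, noting that long, repetitive IESs are underrepresented.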